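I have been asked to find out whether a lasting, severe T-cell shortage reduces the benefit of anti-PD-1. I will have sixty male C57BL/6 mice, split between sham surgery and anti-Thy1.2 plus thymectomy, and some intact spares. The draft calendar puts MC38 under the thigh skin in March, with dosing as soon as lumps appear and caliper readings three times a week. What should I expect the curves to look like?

On this calendar, I could easily see a good response in both hosts. Barely palpable MC38 can respond even in severely lymphopenic mice, perhaps because the leftover T cells can cope with so little tumor. Matching curves would tell me only about early treatment.

Simply waiting has its own risk, since advanced tumors can resist the antibody in everyone. Some laboratories do get responses at 100–200 mm³ and others don't, so I need to learn what happens in ours. The spares can receive anti-PD-1 or isotype at several sizes, from just palpable through that range. I will compare hosts at the largest responsive size and raise the difficulty if they benefit equally.

If big tumors resist in controls, I will give fresh cohorts 12 Gy locally and 4 mg/kg intraperitoneal cisplatin at 100–150 mm³, then 10 mg/kg antibody or isotype two, five and eight days later. There I expect benefit in shams, which I must confirm, and none in depleted mice. That conclusion would cover only blockade after chemoradiotherapy.

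I will book the size pilot before committing the sixty.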